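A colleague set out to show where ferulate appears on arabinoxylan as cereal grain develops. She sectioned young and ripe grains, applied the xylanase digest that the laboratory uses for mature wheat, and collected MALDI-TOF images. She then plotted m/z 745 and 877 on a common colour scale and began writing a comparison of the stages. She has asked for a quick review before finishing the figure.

The young-grain panels need repeating with acetylxylan esterase in the digest, because at present they may mostly depict acetylation.

The reason lies in the sodium adduct masses:

m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls.

Five pentoses with one acetyl give 743, and four with one feruloyl give 745. Another pentose makes the pair 875 and 877. Each acetylated ion has an M+2 isotope, about 10% of its height, that merges with the target unless resolving power approaches 70,000. Ripe wheat tolerates this, but immature wheat has so much acetate and so little ferulate that the isotope can dominate. A real developmental rise may look flat or reversed.

I recommend pairing GH11 endoxylanase with a CE6 esterase, after showing that the latter spares a feruloylated standard. An alkaline wash would remove the ferulate too. Desalt both enzymes into water, mist them on at 0.3 µL/mm² with xylanase initially near 5 U/mL, and hold the slides at 40 °C in saturated humidity for three hours. Titrate the esterase upward on the youngest grain until no 42 Da ladders are left. Preferably treat ripe grain identically, as deacetylation changes the pool of unmodified fragments.

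Keep the original digest for neighbouring sections, where it will show which stages are acetylated. Lichenase is needed only if β-glucan is also wanted. Spray a uniform dose of xyloglucan heptasaccharide as internal standard, since young tissue can yield many times more signal per amount, and coat with equimolar DHB and dimethylaniline.

Before redrawing, check that 745 and 877 have outlasted the disappearance of 743 and 875. Deduct the calculated M+2 of any surviving acetylated peak, and do not rely on a small difference. Finally, plot feruloylated over nonferuloylated signal, explaining in the caption that unequal ionization makes this a relative measure.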